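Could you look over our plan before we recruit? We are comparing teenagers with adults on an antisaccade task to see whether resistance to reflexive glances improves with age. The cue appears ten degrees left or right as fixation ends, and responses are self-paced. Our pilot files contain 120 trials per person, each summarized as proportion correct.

Make fixation offset the command to move, with a 450 ms deadline, and delay the cue unpredictably by 0–350 ms. Collect several thousand trials each, retain the fastest, and plot accuracy against cue-to-saccade time. Compare ages on the below-chance dip and when accuracy reaches 75%, reading lapses only where each group levels off. A single proportion confounds capture, lapses and how long people wait.

Self-paced reflex-like errors often arrive at 160–250 ms, but under time pressure expect the strongest capture around 100 ms. Results vary across laboratories, so verify the dip and plateau in a fresh pilot.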